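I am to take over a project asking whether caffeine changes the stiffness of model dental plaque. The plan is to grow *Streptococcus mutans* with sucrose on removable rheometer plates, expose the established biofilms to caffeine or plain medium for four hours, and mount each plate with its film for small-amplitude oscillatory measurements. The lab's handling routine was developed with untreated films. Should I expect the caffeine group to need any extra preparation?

The combination of caffeine, sucrose and *S. mutans* makes me pause, because four hours of exposure can leave these biofilms hard to sonicate apart. If I were counting colonies or measuring individual cells, I would have to look for surviving aggregates in both groups before trusting the routine.

But what actually goes into my instrument? It is the whole film, on the plate where it grew. I never make a suspension, so incomplete dispersal cannot bias anything. If caffeine alters the film's mechanics, that is the very thing I have been asked to measure.

I should therefore expect no extra preparation. I won't predict the modulus, since resistance to sonication and stiffness under a small strain are different properties.

That leaves the ordinary work. I will keep the films hydrated, use the same temperature and loading procedure, stay within the linear viscoelastic range, and compare storage and loss moduli across independently grown films. Both groups will go through the lab's routine unchanged.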